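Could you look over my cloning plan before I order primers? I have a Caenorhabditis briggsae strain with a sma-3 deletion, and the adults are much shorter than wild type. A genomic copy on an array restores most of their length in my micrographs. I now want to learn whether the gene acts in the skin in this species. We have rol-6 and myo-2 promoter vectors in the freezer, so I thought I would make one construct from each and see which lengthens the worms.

Build your main hypodermal construct with the elt-3 promoter, and plan combined injections from the start. In C. elegans, rol-6 and dpy-7 promoters can drive enough collagen to repair a cuticle mutant while giving no length rescue with a Smad. Your two-construct design could therefore wrongly dismiss the skin.

First, confirm with reporters that each promoter is expressed where you expect in C. briggsae. Then put one coding cassette behind the native, elt-3, rol-6 and myo-2 promoters. Inject each separately, and also mix each hypodermal plasmid with the myo-2 plasmid, keeping the myo-2 dose constant.

Establish several lines per mix from fluorescent larvae, and measure synchronized adults once all are laying. Each line's percentage gain is 100 × (transgenic mean / non-transgenic sibling mean − 1). Expect elt-3 to recover only part of the native gain. If rol-6 does nothing alone but improves on myo-2 when mixed with it, the skin probably contributes.

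The promoter preference varies between labs even in C. elegans, so let your elt-3 and rol-6 lines test it in your species.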